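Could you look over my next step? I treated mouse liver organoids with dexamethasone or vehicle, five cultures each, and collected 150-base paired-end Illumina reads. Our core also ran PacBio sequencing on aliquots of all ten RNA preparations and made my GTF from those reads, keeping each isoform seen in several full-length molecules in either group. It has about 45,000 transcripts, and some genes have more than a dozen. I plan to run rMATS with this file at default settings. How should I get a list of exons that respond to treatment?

Your plan is sound. Extra structural checks become necessary when an annotation contains isoforms missing from the samples, as a multi-tissue reference does. rMATS then builds comparisons involving absent paths, and some can reach significance. Your GTF, however, consists of transcripts observed at full length in these very RNA preparations. Both paths of the annotated events already have support, even in genes with a dozen isoforms. Keeping transcripts from either group also preserves those that appear only after treatment.

Align all ten libraries with the same settings, and check mapping rates and replicate agreement. Give rMATS the two groups of BAM files, your GTF, and the correct read length and strandedness. From the junction-count results, remove events with too few reads to estimate inclusion reliably. Then apply thresholds chosen in advance, such as a false discovery rate below 0.05 and an absolute inclusion difference of at least 0.1.

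Rank the remaining exons by effect size, view the leading ones in sashimi plots, and use RT-PCR on those you intend to pursue. A second annotation run is unnecessary.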